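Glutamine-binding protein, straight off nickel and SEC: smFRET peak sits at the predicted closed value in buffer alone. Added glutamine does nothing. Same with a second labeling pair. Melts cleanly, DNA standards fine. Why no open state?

My best bet is that it already has glutamine bound. Periplasmic binding proteins often carry ligand through nickel and SEC, and that would explain both labeling pairs and the clean melt. I'd check these in order.

1. Glutamine or another host ligand may have copurified. Unfold the protein on nickel resin in 6 M guanidinium chloride, wash with at least 20 column volumes, refold gradually into buffer, and repeat SEC. A lower melting temperature that rises again with glutamine shows you stripped it.
2. Your measurement buffer may be supplying it. Carried-over glutamine should dissociate at picomolar protein, so suspect this especially if the peak stays closed long after dilution, though a different ligand could hold on longer. With submicromolar affinity, traces matter. Use fresh buffer and new chambers, omit BSA and other protein additives, and run apo samples first.
3. The labeled protein may be open but unresponsive, or the predicted distances misleading. This is less likely with two pairs, but check accessible-volume predictions for both structures and look for dye sticking by anisotropy.

The quickest useful experiment is to compare original and refolded protein in fresh buffer, then titrate 10 nM to 100 µM glutamine. An open peak that converts to closed settles it. If neither moves, run ITC on refolded, unlabeled protein. Normal binding points to the labels, while no binding points to the mutations or refolding.

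If it won't refold, try mutating a ligand-contacting residue so that it purifies empty, as W340A allows in maltose-binding protein. Check that your mutant switches, then use about 30 times its new Kd for the closed state.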